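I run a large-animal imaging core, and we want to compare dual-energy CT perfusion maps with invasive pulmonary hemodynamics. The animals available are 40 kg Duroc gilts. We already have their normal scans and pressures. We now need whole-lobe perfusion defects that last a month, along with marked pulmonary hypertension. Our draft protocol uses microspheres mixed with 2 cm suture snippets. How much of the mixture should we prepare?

I would drop the mixture. It tends to block small vessels and give mild hypertension while still endangering the right ventricle, and extra snippets cannot be counted on to fix that. Length is what matters. Long silk stays in the main and lobar arteries, probably because it tangles, and becomes coated with fibrin.

Prepare thirty sterile 15 cm pieces of size 0 silk per visit. Through a long 6 Fr sheath, drive in each piece separately from a 10 mL saline syringe while recording pressure. Usually 15–30 suffice, with nothing added. Do the left lung, the right a week later, and the left a week after that. Keep right-sided injections beyond the cranial lobe branch.

Finish those visits when mean pulmonary pressure tops 40, 45 and 50 mmHg, respectively. Quit earlier for reduced cardiac output, mean systemic pressure below 60 mmHg or full occlusion. Fatal right heart failure remains possible.

Look for about 50 mmHg after four more weeks. That expectation rests on limited experience in lighter males, so first confirm pressures and angiograms in a few gilts.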